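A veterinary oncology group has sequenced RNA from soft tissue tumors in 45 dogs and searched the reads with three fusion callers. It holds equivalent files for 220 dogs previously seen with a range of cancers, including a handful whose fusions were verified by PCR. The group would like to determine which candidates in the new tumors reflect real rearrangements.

Consider how a gene pair gets reported in a dog that lacks it. Let the callers make this mistake with probabilities a, b and c. Assuming independence, at least one reports it with probability 1 − (1 − a)(1 − b)(1 − c). A large a alone makes that large, so a blacklist of pooled calls can erase a fusion that another dog really carries.

Two or more report it with probability ab + ac + bc − 2abc, which stays small whenever b and c are small. Real transcripts usually attract several callers, although each misses some, making unanimity too strict.

The procedure follows from this. Store caller identities for every unordered pair in every dog. Require two votes first, which also removes many rare errors that recurrence cannot catch. Next divide the number of archived dogs with two votes in one sample by 220. Remove pairs above 10%, provided true drivers are comfortably rarer.

Independence can fail, so calculate each caller's frequency too, and inspect who produces the high counts. Discount a caller that alone reports a pair frequently. This argument is theoretical, so check that the PCR-verified fusions survive, excluding each tested dog from the archive.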